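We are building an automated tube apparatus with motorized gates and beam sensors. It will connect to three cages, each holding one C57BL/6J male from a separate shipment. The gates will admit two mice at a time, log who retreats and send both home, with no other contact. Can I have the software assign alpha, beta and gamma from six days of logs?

The detail that matters is that your mice are strangers who will only ever meet inside the tube. In conventional testing, such males often reverse wins over about a week, and ranks are steadier after home-cage resident-intruder encounters. That rests on limited evidence, with different outcomes in different labs, so check it on your rig. Your software would print three labels even from random retreats.

Program at least seven daily tournaments, each with two round robins and the running order reversed for the second. Track Elo ratings. Across all the trios you test, compare rank retention and the consistency of each pair's winner with simulated coin tosses. For an individual trio, require identical ranks through at least four round robins.

If a trio falls short, try having each pair meet once in each member's cage, for 30 minutes to 1 hour under dim red light, then retest. Keep them singly housed and watch for weight loss. Have the software label trios that pass and leave the rest unranked.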